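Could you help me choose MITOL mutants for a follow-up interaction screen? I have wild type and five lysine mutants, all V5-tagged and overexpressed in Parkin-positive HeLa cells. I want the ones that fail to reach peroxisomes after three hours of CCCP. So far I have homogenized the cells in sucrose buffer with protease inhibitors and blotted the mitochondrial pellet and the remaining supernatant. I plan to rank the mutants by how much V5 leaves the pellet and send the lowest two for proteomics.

Repeat the fractionation before choosing. A substantial amount of MITOL can leave mitochondria after the cells are broken, even though it has four transmembrane segments. Your supernatant could therefore mix peroxisomal protein, truly soluble protein and protein released on the bench. Ranking on it might select mutants that merely survive handling better.

1. Supplement the lysis buffer with NMS-873, initially at 10 µM. It inhibits p97/VCP, which may continue extracting MITOL in lysates and is not stopped by protease inhibitors. Do not give it to the living cells, because that blocks the relocation you want to score.
2. Harvest each construct with and without CCCP, and homogenize a matched portion in vehicle buffer. Keep the work fast and ice-cold.
3. Discard the nuclei. Take a mitochondria-rich pellet at 3,000 × g, then a peroxisome-rich pellet at 100,000 × g, retaining the final supernatant.
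4. Probe equal cell equivalents of these fractions and the input for V5, TOM20, PMP70 and LDH. Both pellets will contain peroxisomes, but the second should be almost free of mitochondria.
5. Verify that the three V5 signals add up to the input, and divide the supernatant signal by their sum. If the inhibitor lowers this value, release after lysis is likely. If not, titrate it and sample the homogenate over time. Good marker separation cannot rule out release.
6. Score delivery as the second pellet divided by both pellets, and rank mutants by the increase with CCCP in the inhibitor samples. As a loose guide, wild type may rise from about a quarter to between a third and a half, but establish your own baseline.

Keep the vehicle controls, since neither the p97 explanation nor the inhibitor's benefit beyond the stepwise spins is proven. Before paying for proteomics, image your weakest responders in intact cells with a peroxisomal marker, ideally using endogenous tags.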